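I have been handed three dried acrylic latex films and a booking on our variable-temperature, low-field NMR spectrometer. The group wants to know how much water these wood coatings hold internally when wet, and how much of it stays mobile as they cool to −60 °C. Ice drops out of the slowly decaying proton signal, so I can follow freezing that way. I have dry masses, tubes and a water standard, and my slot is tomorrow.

I could pipette water onto the films in their tubes tomorrow, but I would largely be watching water freeze outside the polymer. Penetration probably takes days, whichever detector I use, and a few temperature cycles are unlikely to replace that time. I might miss up to half the bound water, including the whole fraction that freezes in the deep cold.

So I will move the booking back a week. Today I will weigh strips of matching thickness and annealing history and submerge them in excess deionized water at room temperature. Spare strips will go on the balance daily. On day seven I will blot, weigh and seal the samples, then measure on cooling, correcting the liquid signal for temperature and dry-film background before dividing by dry mass.

If the spares are still gaining, I will call these seven-day values. If no freezing step appears around −40 to −50 °C, I will soak further before believing it. My timing is borrowed from limited calorimetry experience, so I will also check a two-week strip by NMR.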